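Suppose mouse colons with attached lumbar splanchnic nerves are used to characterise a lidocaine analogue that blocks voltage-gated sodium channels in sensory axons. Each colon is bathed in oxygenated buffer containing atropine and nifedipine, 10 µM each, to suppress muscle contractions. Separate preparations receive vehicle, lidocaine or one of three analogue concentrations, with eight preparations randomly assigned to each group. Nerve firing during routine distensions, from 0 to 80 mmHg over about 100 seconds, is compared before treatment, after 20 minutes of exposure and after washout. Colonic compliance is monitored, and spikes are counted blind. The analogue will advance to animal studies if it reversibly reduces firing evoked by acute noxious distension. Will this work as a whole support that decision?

Spikes in the splanchnic nerve report what leaves the colon along its sensory axons, so a fall in their number could mean either that the axons are blocked or that the endings are being stretched less. A drug that altered muscle tone could change the stretch produced by a given pressure. Here, though, atropine and nifedipine have already largely relaxed the muscle, and compliance is monitored, so a mechanical explanation should be both unlikely and visible.

Those two additives deserve a look themselves, since both can inhibit sodium channels at high enough concentrations. At 10 µM I would expect any such effect to be modest. They are also present at baseline, during treatment and in the vehicle group, so they could hardly create a reduction that arrives with the analogue and leaves on washout.

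My larger question is whether a ramp lasting 100 seconds can stand for acute noxious distension. Pressure rises at about 0.8 mmHg per second, so rapidly adapting endings may respond less than they would to a sudden step. That could matter for a compound aimed at a particular mechanosensor. This one acts on the channels that carry action potentials, which are needed however the ending was excited. The ramp also spends roughly 50 seconds above 40 mmHg, well into the noxious range, recruiting high-threshold fibres and giving use-dependent block time to develop. A different ramp speed might shift the apparent potency, but I would not expect it to reverse the answer.

Finally, an isolated preparation can fade with time and repeated distension, mimicking inhibition. The vehicle group measures that drift, and fading would not produce recovery after washout. Lidocaine shows whether block is detectable within 20 minutes, while separate, randomised preparations avoid carryover, and eight per group is reasonable for a substantial effect measured against each colon's own baseline.

I am fairly confident that this work will support the decision about advancing to animal studies, and I would go ahead as planned.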